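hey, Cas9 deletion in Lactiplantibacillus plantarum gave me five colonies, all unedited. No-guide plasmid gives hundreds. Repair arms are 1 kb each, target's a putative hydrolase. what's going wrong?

Most likely Cas9 is cutting well and repair isn't keeping up. The drop from hundreds to five suggests killing, and the survivors are probably escapers with a damaged guide or cas9. Your 1 kb arms are fine, but recombination is rare enough that a few hundred transformants may not include a single edit.

Here's what I'd change, in order:

1. Raise transformation efficiency. Aim for at least ten thousand control colonies. Try unmethylated plasmid from a dam/dcm negative E. coli, which helps greatly in some strains. Use fresh glycine-grown cells and a few micrograms of desalted DNA, recover for three hours in MRS with sucrose and magnesium, and plate everything.

2. Let recombination happen before cutting. Establish the repair template on its own plasmid, passage a few times, then introduce Cas9 and the guide on a compatible one. Alternatively, put cas9 under a sakacin-inducible promoter and induce after growing up transformants, though leakiness can still kill them.

3. Boost repair. Expressing the L. plantarum prophage recombinase operon lp_0640 to lp_0642, induced while preparing competent cells, can improve editing considerably.

Before any of that, check that the deletion removes the protospacer or PAM and that neither arm contains the target, since Cas9 would otherwise cut your plasmid and the edited chromosome too. Make sure the guide has no close match elsewhere, and build a second one in parallel.

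The quickest diagnostic is to transform equal amounts of backbone, arms only, guide only and the complete construct. If arms only gives few colonies, the problem is plasmid size, restriction or a toxic insert. If it transforms well and both guide plasmids crash, repair is limiting. Incubate for four or five days and screen the small colonies too, using primers outside the arms.

If it still fails, use conventional double crossover, with Cas9 afterwards to kill unedited cells. I'd only suspect essentiality if a known dispensable gene deletes and this one won't, particularly if it resembles a cell wall hydrolase. CRISPRi would test that.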